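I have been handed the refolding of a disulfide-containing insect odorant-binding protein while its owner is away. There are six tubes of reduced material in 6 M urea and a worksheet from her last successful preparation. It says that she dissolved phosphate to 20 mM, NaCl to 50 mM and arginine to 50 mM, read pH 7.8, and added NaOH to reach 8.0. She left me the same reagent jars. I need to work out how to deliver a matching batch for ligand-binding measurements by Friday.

The word "arginine" makes me pause, because she has not said which form. If free base had carried this weak buffer to pH 10 or so, I would hesitate to bring it down. The higher pH can be part of what keeps a folding protein from aggregating, and I would want to compare adjusted and unadjusted portions.

Her reading settles it, though. With everything dissolved, the mixture stood at 7.8 and needed alkali. There was no rise for her to cancel, and the jar presumably holds the hydrochloride. I will make the buffer her way and set the pH last.

Tomorrow I will prepare fresh urea solutions and ease the protein down through 4, 2.5 and 1.75 M on ice. A last addition of urea-free buffer should leave it at 0.5 mg/mL or below. It then gets about 16 hours of cold dialysis and 6–12 more after a buffer change. After centrifuging, I will check for oligomers on a non-reducing gel and measure ligand binding, since clarity alone cannot tell me that it has folded.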